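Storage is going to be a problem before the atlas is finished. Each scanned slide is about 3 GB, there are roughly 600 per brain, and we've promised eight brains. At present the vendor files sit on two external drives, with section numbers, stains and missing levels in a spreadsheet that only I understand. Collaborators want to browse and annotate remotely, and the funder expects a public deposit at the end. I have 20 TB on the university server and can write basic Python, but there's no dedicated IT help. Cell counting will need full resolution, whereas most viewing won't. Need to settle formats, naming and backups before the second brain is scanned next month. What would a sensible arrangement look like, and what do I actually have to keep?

Keep one full-resolution master per slide, backed up twice, and treat everything derived as replaceable. Eight brains come to about 14.4 TB, so your server holds one set but not a converted duplicate.

Use the untouched vendor files as masters, since QuPath can count cells directly from most formats. Also keep metadata, annotations, registration transforms, classifiers, counts and scripts. Discard temporary exports.

Ask the university for a second copy on tape or managed storage, and keep a third on external drives in another building. Back up brain one now, with SHA-256 checksums, and test a restore.

Name files like B02_S0123_NeuN_scan1, taking care with multi-file formats, which renaming can break. Turn the spreadsheet into a CSV with one row per section, recording brain, position, stain, pixel size, filename, checksum and status. Include missing levels and write a README explaining each column.

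For collaborators, make compressed pyramidal copies downsampled fourfold in each direction, roughly 1 TB altogether. Use OMERO if someone will host it; otherwise share the copies for annotation in QuPath and exchange GeoJSON files, recording the scale factor.

Contact the BioImage Archive now about size and formats, and convert to OME-TIFF or OME-Zarr one brain at a time if required. Before next month, run ten slides through the whole process, because lossless conversion can multiply file sizes.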